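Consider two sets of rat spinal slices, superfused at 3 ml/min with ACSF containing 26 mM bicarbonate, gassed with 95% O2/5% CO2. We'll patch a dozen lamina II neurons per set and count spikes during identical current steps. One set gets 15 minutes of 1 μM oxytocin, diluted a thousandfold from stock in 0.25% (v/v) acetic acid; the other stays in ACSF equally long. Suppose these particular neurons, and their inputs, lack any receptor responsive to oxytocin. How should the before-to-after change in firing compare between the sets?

The only thing besides oxytocin that differs between your sets is the acetic acid, so it is worth asking whether that could change firing. Acidification can affect acid-sensing channels and pH-sensitive potassium channels in dorsal horn neurons, and acetate can enter cells and lower their internal pH.

The amount here is tiny, though. Glacial acetic acid is about 17.5 M, so your stock is roughly 44 mM and the bath receives about 44 μM. That consumes less than 0.2% of the 26 mM bicarbonate, and with CO2 held constant by gassing, the pH falls by roughly 0.001 unit. Appreciable effects on those channels generally need shifts of a tenth of a unit or more. Acetate is used at millimolar concentrations to acidify cells, so this dose should also be negligible internally, as is the 0.1% dilution of the ACSF.

Firing may also drift over 15 minutes as the pipette dialyses the cell or access resistance changes. That can be noticeable, but both sets are recorded for equally long, so it should affect them alike.

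With no responsive receptor on the neurons or their inputs, you should see essentially the same before-to-after change in both sets: near zero, or a shared modest drift, with any difference between them reflecting cell-to-cell scatter. Adding the same acetic acid dilution to the control ACSF would be tidy, but it should not alter that result.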